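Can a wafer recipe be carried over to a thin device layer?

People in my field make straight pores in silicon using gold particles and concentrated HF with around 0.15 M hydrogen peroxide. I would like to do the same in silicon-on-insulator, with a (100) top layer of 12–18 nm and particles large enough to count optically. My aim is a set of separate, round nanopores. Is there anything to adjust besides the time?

The oxide just beneath your silicon is what stands out. In a thick wafer, gold can keep advancing downward, so an HF-rich bath works. Your film ends almost immediately, and at 0.15 M peroxide the leftover oxidant appears to sustain sideways cutting. Expect slits narrower than 10 nm and as much as micrometers long.

Bring the peroxide down to roughly 20 mM without weakening the acid. Make up water, 49% HF and 30% H2O2 fresh in volume proportions of 160:320:1. Protect any backside oxide and give each small chip 10–20 µL for about a minute. This acid can kill through a small splash, so use complete HF protection. Under these conditions, 200 nm particles should come away and leave round pores of 4–5 nm.

The exact peroxide limit is not well mapped, so try one chip first. Look for slits across SEM fields several micrometers wide, and for circular oxide undercuts by differential interference contrast. If you see slits, hold the HF steady and use half as much peroxide.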